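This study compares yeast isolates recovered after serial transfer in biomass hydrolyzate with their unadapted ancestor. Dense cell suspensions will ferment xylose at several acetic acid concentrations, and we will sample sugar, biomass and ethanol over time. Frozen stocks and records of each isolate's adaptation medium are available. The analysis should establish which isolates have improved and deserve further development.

Preculture sugar will be an experimental factor because it may reverse the ranking. Xylose-grown inocula reveal fully induced capacity, while glucose-grown inocula also reveal the ability to start xylose metabolism under stress. Adaptation can improve either, and the adaptation medium does not predict which. Eliminating lag with xylose precultures could therefore hide an improvement.

Each strain, including the ancestor, will receive two defined-medium precultures differing only in sugar. Cells harvested at a matched stage, before sugar exhaustion, will be washed in sugar-free buffer and immediately pitched at optical density 40–50. Assays will contain 60 g/L xylose and 0, 5, 10 or 15 g/L acetic acid at equal pH and aeration.

The outcome, q, is xylose consumed per liter divided by elapsed time and mean biomass concentration. Its shared window starts at pitching, includes lag, and closes before any xylose supply is exhausted.

We will report two ancestor-relative rankings, ethanol yields and the switching index q(glucose-grown)/q(xylose-grown). Because reversal is only thinly documented, we will test the strain × preculture interaction before any pooling. Glucose-grown rankings take priority for glucose-first processes, subject to confirmation in hydrolyzate.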